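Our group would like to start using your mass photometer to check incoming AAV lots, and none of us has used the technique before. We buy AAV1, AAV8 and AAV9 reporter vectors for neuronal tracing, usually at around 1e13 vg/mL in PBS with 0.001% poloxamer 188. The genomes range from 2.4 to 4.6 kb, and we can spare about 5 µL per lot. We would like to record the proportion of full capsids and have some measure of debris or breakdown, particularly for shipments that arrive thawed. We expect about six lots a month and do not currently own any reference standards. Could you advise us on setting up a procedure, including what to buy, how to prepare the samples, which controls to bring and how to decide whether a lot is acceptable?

Mass photometry suits this well, and 5 µL is plenty. Buy clean coverslips, gaskets, low-binding tubes and tips, a high-mass calibrant such as thyroglobulin, and empty AAV capsids. Freeze single-use aliquots of a lot that traces well as your reference, and book a training session.

Dilute 1 µL into 9 µL of filtered PBS just before measuring. Focus on 18 µL of PBS, mix in 2 µL of that dilution, and record for one to two minutes. Adjust to around 1e11 capsids/mL, collecting at least 1,000 capsid events in each of two runs. Each session, include the calibrant, empties, reference and a similarly diluted formulation buffer.

Empties appear near 3.7 MDa, and genomes add about 0.3 MDa per kb, putting your full peaks around 4.5 to 5.1 MDa. Report empty, partial, full and overfilled percentages using fixed windows for each construct. Partials will be poorly resolved at 2.4 kb.

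Record counts below 2 MDa relative to capsid counts, but don't reject lots on them. Intact AAV8 on bare glass can produce these, probably by briefly touching the surface, and buffer blanks miss this. For each serotype, suspect this background if the counts are mirrored at negative masses and track capsid unbinding. Calling them debris needs confirmation by analytical ultracentrifugation.

There is no universal pass mark. Provisionally, flag lots more than 10 percentage points below the supplier's full fraction, allowing for method differences. Refine this limit after ten lots. Large aggregates and lost potency can go undetected, so check thawed or flagged shipments by transduction or a pilot injection.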